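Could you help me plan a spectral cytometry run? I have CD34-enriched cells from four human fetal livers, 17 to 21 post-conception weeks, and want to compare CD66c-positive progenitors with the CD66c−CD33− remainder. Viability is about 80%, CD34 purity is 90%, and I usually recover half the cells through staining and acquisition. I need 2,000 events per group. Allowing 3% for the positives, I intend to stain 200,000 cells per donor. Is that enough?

It may not be, because the group that limits you could be the double negatives. Your 3% fits expectations from postnatal marrow. In fetal liver at these ages, CD66c and CD33 are both broadly expressed on CD34+ cells, and each may label a majority. Run a pilot before committing your vials.

1. Give CD66c and CD33 separate channels. Add a viability dye, CD34, CD38, CD45RA, CD90 and CD49f, plus CD201 and GPI-80 if they fit.
2. Block Fc receptors and set boundaries with fluorescence-minus-one controls on fetal cells. This matters greatly, since the main peak may itself be positive. Stain adult blood mononuclear cells as an intensity reference.
3. Apply asinh(x/cofactor), with a cofactor that keeps background in one peak. Build a shared UMAP from equal numbers of live singlets per sample, and check that fetal clusters contain several donors.
4. Overlay both markers on CD34+CD38−CD45RA− cells, especially where the stem cell markers coincide. Confirm the overlap on each donor's conventional plots, and report intensity alongside percentage if staining is continuous.
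5. Calculate the share of phenotypic stem cells that each negative gate excludes. Use neither antibody for depletion unless that share is negligible.
6. Measure the double-negative frequency directly, because the markers may be correlated. For your smallest gate, starting cells = desired events / (gate frequency × viability × purity × recovery).

If that gate were 1% of CD34+ cells, for example, you would need 2,000 / (0.01 × 0.8 × 0.9 × 0.5), or about 560,000 cells.

The evidence for broad expression is limited and qualitative, so only your pilot can supply the real frequency. If the staining looks doubtful, check titration and unmixing and try a second clone. Deciding whether the positive cells are committed, or can engraft, will take sorting and functional assays.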